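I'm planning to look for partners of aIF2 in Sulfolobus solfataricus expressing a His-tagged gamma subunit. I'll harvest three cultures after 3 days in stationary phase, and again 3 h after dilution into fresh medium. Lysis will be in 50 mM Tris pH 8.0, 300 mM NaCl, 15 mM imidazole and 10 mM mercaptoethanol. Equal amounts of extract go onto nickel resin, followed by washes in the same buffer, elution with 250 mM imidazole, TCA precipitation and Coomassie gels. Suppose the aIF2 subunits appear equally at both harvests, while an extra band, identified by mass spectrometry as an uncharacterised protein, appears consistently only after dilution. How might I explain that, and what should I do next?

Your band could reach the eluate on aIF2, on the resin itself or on RNA. Native nickel binders are common, although 15 mM imidazole and 300 mM salt suppress weak binding, and a constant contaminant would appear at both harvests. This one would have to both rise during outgrowth and bind nickel well enough to show with Coomassie. That is less likely, but equal aIF2 recovery cannot exclude it.

An RNA bridge is also possible, since aIF2 binds RNA and you include no nuclease. However, your salt weakens such contacts, and a large bridged particle should bring several bands. Losses during washing and TCA precipitation should be similar between harvests, so absence in stationary phase simply means too little was recovered to stain.

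The likeliest explanation is a partner that is either made during outgrowth or gains access to aIF2 then, perhaps as translation restarts. Treat it as a candidate, and next run an untagged strain through the same purification at both harvests, alongside nuclease-treated tagged extract. Measure the protein in the input and flow-through to distinguish changed abundance from changed binding. If recovery requires tagged aIF2 and survives nuclease, try a reciprocal pull-down and test binding with purified proteins.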